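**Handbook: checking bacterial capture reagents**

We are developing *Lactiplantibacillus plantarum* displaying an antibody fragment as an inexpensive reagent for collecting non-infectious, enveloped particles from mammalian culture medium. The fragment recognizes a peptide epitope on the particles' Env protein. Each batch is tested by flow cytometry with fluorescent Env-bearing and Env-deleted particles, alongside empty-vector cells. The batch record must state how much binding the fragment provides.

1. Include 50 mM methyl-α-D-mannopyranoside in the binding buffer. Env-deleted particles can overstate background by sticking more than Env-bearing ones, probably through producer-cell glycoproteins meeting bacterial lectins that albumin leaves unblocked.
2. Validate all four combinations at equal particle doses, with and without sugar, because the benefit is unconfirmed in this species. Look for severalfold less Env-deleted binding and steady capture.
3. Titrate or change the sugar if sticking persists, since lectins vary between strains.
4. Record display minus empty-vector signal for Env-bearing particles, because some adhesion remains.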